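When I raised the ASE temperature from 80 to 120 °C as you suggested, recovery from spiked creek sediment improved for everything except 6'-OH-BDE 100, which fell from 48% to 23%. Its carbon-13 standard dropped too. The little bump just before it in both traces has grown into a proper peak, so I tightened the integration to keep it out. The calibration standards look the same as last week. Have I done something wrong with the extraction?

Your extraction is probably fine, but widen the integration again. Native and carbon-13 6'-OH-BDE 100 can both convert, probably by rearrangement, to a slightly earlier-eluting isomer. ASE promotes this, and the higher temperature I suggested likely increased it. That would explain the growth in both traces while your unextracted standards look unchanged.

1. Reintegrate the runs at both temperatures, locating the pair from each injection's labeled trace, since matrix shifts retention. Check coelution with the label and the qualifier transition. Sum both peaks in each channel before calculating ratios and recoveries, including for standards and blanks.
2. Check that both peaks share the same native-to-label ratio. A mismatch suggests unequal conversion, an impure standard or an interference.
3. To rule out peak splitting, spike standard into a finished, previously unspiked 120 °C extract. If the early peak is no more prominent than in your calibrants, that supports conversion during extraction. Otherwise, dilute fivefold in starting mobile phase, or inject less. If the peaks merge, match the final solvent to your calibrants, and add silica or SPE cleanup if dilution costs too much sensitivity.

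The two forms may not respond equally, and summed results can still run low, so report spike recoveries alongside them and flag detections based on the early peak alone. If the total is still low, compare that post-extraction spike with a solvent standard, since ion suppression can also look like poor recovery. If the loss is real, try 100 °C, or 80 °C with an extra cycle.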